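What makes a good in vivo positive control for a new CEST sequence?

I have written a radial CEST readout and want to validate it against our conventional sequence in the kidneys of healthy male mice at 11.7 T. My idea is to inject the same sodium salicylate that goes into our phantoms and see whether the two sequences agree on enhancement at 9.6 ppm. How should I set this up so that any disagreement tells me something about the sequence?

Keep salicylate in the phantoms, but give the mice aspirin DL-lysine. When enhancement is small, noise can make two good sequences disagree or conceal a real bias in one of them. At the dose below, aspirin DL-lysine gives your kidneys around three times the contrast of the same molar amount of sodium salicylate.

That is easy to overlook, because intact aspirin is CEST-silent and must turn into salicylate first. You pay no time penalty, though. The contrast builds faster with the aspirin formulation, and either agent peaks 30–40 minutes after injection.

Begin by checking both sequences on the salicylate phantom. Then establish the animal response with your conventional sequence. Place a tail vein catheter, collect an unsaturated reference and baseline images, and inject 100 µL of 300 mM aspirin DL-lysine. That comes to roughly 240 mg/kg of aspirin, a large dose that you cannot assume is well tolerated, so watch for toxicity.

Alternate between +9.6 and −9.6 ppm for about 70 minutes, saturating for 3 seconds at 6 µT per image. Subtract the positive-offset signal from the negative-offset signal, divide by the reference, and remove the pre-injection mean. Smooth over about 20 images. You should see a clear renal rise that peaks in the expected window, with no rise in muscle.

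Once that works, interleave the two readouts within a session, using identical saturation and a separate baseline for each. Compare their enhancement at matching times, and make their smoothing windows cover the same duration. Smoothing can hide short lags, so agreement between these curves will not prove that your readout captures rapid changes.

If you later port the sequence to a clinical magnet, compare the agents again, since the gain is unconfirmed at those fields. For this validation, make aspirin DL-lysine your positive control.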